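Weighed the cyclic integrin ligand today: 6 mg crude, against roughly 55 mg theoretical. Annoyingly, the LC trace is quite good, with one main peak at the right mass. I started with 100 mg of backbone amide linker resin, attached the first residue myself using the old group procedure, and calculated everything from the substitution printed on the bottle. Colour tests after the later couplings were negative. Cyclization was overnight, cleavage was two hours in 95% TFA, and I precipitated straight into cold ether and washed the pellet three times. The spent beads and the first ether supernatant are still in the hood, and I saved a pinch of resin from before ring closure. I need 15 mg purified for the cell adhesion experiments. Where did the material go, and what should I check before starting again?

Most likely, much of that 55 mg was never on the resin. The bottle gives linker substitution, and sites that fail to load produce neither impurities nor positive colour tests. Check these possibilities, in order of likelihood:

1. Loading was low, or chains were lost early. If your saved resin still carries Fmoc, dry and weigh a few milligrams and measure its release by UV, allowing for the peptide's added mass. Otherwise, couple an Fmoc amino acid first. A low value means poor reductive amination, incomplete acylation of the hindered amine, or diketopiperazine formation, which is common with BAL dipeptide allyl esters.
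2. Product stayed in the ether. Small cyclic peptides can remain soluble when all the TFA is carried over. Do this quick check first: evaporate the supernatant under nitrogen and compare its LC peak area with that of your crude, correcting for dilution. In future, concentrate before precipitating.
3. Product stayed on the beads. Recleave for two to three hours with TFA/triisopropylsilane/water (95:2.5:2.5), rinse with TFA and analyse the concentrated filtrate.
4. Cyclization made oligomers that elute poorly. Suspect this if the saved resin releases plenty of linear peptide but neither recovery yields much. Lower the loading to about 0.2 mmol/g.

For the repeat, load overnight with ten equivalents each of amino ester salt and cyanoborohydride in DMF. Double couple the second residue with HATU, check with chloranil, and measure Fmoc loading after residues two and three. If the first value is low, fix the attachment or acylation before continuing. A sharp drop between them indicates diketopiperazine formation, which you can bypass by coupling those residues as a dipeptide (watching for epimerization), or suppress with a Ddz-protected second residue and in situ neutralization.

If nothing improves, the route is still usable. At 50 to 60% purification recovery you need 25 to 30 mg crude, so 600 mg of resin should deliver your 15 mg with some margin.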